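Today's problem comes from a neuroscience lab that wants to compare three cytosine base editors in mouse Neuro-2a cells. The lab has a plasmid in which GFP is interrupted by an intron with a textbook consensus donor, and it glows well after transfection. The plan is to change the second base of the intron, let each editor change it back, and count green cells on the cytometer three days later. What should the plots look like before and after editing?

A transfected reporter with consensus donor flanks generally stays on when either of the first two intron bases is changed. So before any editor arrives, expect a substantial green population, possibly close to the parent's. You learned that these bases are invariant and that mutating them cripples genes. Here, though, the flanks probably keep U1 paired, and with many plasmids per cell, even imperfect splicing can carry a cell over the gate. That includes donors you would hardly ever find in a genome.

How do we get darkness? First, compare three elements with consensus: the last exon base, the two donor bases, and intron positions three to six. Then count hits. Turning this reporter off takes two, either both donor bases or one donor base plus a flank. Spoiling both flanks can even silence a canonical donor.

Next, choose two-hit designs in which a cytosine edit removes one hit. You needn't get back to the canonical donor, because the remaining hit is tolerated. Clone several candidates and their expected edited products. Transfect them into Neuro-2a without editor, alongside the parent and with a transfection marker. Keep a pair with one member at background and the other strongly on.

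Now add the editors. Divide the percent positive with each editor by the percent positive for the cloned on state, using identical gates. Report intensity too, since percentages saturate. Confirm that nickase or nuclease alone gives nothing. Finally, sequence the edited reporters, then clone and test any bystander products, because an edit in the neighboring exon can destroy GFP fluorescence.

The evidence here is narrow, covering one overexpressed intron in two cell lines, which is why you test your own pairs. Green cells don't prove normal splicing or identify the junction. That takes RNA measurements. And don't carry this rule untested to weak donors, endogenous genes or patients' variants.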